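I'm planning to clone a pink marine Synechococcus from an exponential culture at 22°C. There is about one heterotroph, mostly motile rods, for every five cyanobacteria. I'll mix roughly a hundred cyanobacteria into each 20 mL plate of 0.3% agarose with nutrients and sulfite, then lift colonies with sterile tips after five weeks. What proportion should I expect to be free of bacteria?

A forecast from those numbers would describe where cells land, whereas you will sample five weeks later. The two agree only if nothing relocates. When one population can spread and multiply, a few founders can reach places that began clean.

Twenty heterotrophs in a dish sounds negligible, and would suggest that nearly every pick will be pure. In fact pour-plate colonies often remain contaminated, probably because the bacteria swim through the agarose. I can't give a percentage, but expect that forecast to be optimistic. Further dilution may cost you growth, as sulfite only partly replaces the help that heterotrophs provide.

You can retain that help and restrict movement by growing the cells on a membrane. Put 100,000 live helper bacteria per mL in the agarose, place a 0.2 µm polyethersulfone filter on it just before use, and spot 10 µL drops containing an average of 5, 2.5 or 1.25 cyanobacteria. Let every drop dry completely before sealing.

At the lowest input, your ratio predicts that exp(−1.25 × 0.2), or 78%, of spots start clean, assuming independent dispersal. If your strain takes to the method, a working expectation is that over half the colonies will be clean, although the gain over pour plates hasn't been measured. Look for about fifteen colonies per twelve spots to support single-cell origin, and verify each pick in marine broth and by SYBR staining.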